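A hasty reader sees disease when a very old patient's lung score falls after a switch to an ancestry-pooled reference. Yet the new reference simply expects larger lungs at that age, probably because the ancestry mix behind its curve changes from one age band to another.

Plankton surveys from merchant ships can mislead too. Their sampled waters may show cooling while the region warms, possibly because routes drift toward colder places. Both comparisons seem to describe one population while its sampled membership may be changing.

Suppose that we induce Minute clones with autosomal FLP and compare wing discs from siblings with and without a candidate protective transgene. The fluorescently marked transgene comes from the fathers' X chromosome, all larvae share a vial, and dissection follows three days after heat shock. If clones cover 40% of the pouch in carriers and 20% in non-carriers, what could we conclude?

Sorting by one trait can also sort by another, whose effect then enters the comparison. Sex corresponds to ancestry or sea area, and here the shift is total: carriers are daughters and non-carriers are sons. Minute coverage is substantially lower in males, even with autosomal FLP, so an inert transgene could appear protective. No rescue is established.

Unlike a drifting survey, this experiment has no overlapping subset to reanalyse. Set up a matched control cross, heat-shock it in the same batch, and compare carrier females with non-carrier females. Measure apoptosis at clone borders separately, since it shows no detectable sex difference. If coverage still differs while border death does not, suspect a difference in growth.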